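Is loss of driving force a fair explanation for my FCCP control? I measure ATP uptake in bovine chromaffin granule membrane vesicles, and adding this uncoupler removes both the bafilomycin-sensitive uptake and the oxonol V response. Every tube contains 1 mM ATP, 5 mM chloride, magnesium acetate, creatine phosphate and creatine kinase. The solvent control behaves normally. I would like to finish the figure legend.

Go ahead and attribute the drop to lost driving force. That explanation becomes misleading when added chloride or reduced ATP puts the assay above its ATP-dependent chloride optimum, where uptake collapses although much of the potential survives. Your tubes all have the same ATP and a suitable chloride concentration, so nothing has moved them past the peak. FCCP dissipates the proton electrochemical gradient, and your dye confirms that the potential is gone. Plot blank-subtracted uptake and the oxonol response relative to the solvent control. No chloride titration is needed for this conclusion.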